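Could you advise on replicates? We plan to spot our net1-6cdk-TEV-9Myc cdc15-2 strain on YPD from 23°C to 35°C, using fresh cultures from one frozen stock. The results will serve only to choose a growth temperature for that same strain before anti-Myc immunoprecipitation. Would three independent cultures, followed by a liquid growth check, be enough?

Plate and liquid limits can differ, but your liquid check covers that. The plan does resemble a risky one, in which a tagged mutant protein represents its untagged counterpart, although attachments can change a protein's interactions. Indeed, this tagged allele reportedly worsens cdc15-2 while the untagged allele suppresses it, for unknown reasons. Anyone asking what the substitutions do must rebuild the allele, since a tagged wild type misses combined effects.

That error requires an inference from one version to another. You are measuring the very strain you will grow, so any tag effect belongs in your answer. Go ahead with three cultures in tenfold dilutions, choose a temperature where all grow well, and confirm it in liquid.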